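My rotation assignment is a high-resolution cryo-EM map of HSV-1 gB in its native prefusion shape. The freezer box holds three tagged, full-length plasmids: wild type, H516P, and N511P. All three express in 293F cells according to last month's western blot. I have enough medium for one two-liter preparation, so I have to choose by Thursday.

I'll pick wild type and extract it gently, in DDM/CHS at pH 8. The prolines sound safer, but closed gB shares its need for straight central helices with postfusion gB, so either mutant would strand me in the kinked, primed state. Unmodified protein should be roughly eight-tenths closed. That estimate isn't widely tested, so I'll subclassify in 3D and count the trimers with sealed tops and unbent helices. Should I later need them all closed, I'll clone proline-free S392C/A527C, which anchors domain II in its closed position while slightly warping one loop.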